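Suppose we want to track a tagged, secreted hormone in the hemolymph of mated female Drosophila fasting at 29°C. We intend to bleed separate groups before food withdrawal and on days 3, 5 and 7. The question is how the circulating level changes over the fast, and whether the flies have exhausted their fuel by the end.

Each reading requires living flies, so survival limits the series. Survival depends partly on the medium: in one genotype, and possibly others, females at 29°C last up to roughly ten days on agar with holidic diet minerals and buffer, but die earlier on phosphate-buffered saline (PBS). It follows that time of death cannot establish fuel exhaustion, which requires triglyceride and glycogen assays near death on either medium. It also follows that PBS endangers the last bleed. We therefore fast our flies on 2% agar containing only that diet's ions, trace metals and acetic acid buffer.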